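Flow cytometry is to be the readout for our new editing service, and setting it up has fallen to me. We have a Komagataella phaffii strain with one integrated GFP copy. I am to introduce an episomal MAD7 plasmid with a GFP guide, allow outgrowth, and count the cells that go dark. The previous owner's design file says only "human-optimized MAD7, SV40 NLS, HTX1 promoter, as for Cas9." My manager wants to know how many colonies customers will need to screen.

The dark fraction will describe one particular nuclease construct, so I must get that construct right first. In K. phaffii, MAD7 with SV40 usually produces very few edits. I will substitute the nuclear localization signal of the host protein Set7 at the C terminus. I will not keep both, since stacking is untested.

"Human-optimized" is also an incomplete specification. With Set7, one such gene may disrupt a large majority of cells and another only a minority. I will obtain an exact sequence known to work with Set7 and tell the vendor to change nothing. Otherwise, I will run several versions side by side with the same guide.

Support for this choice is limited to one vector system, so I will verify it with a no-guide control and by sequencing dark clones. I will also count transformants against empty vector, because a shortage could signal toxicity. For an edited colony fraction p, screening n colonies finds a mutant with probability 1 − (1 − p)^n. Each customer's target will need its own estimate of p.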